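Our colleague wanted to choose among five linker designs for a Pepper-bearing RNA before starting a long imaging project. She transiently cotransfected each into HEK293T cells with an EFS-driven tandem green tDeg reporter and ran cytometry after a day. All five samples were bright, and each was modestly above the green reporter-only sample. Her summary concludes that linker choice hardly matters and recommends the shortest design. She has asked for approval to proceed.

These data cannot yet show that the linkers are equivalent. The reporter-only sample should be nearly dark. Its glow suggests that EFS is supplying protein faster than the cells can degrade it. In that condition even a good aptamer gives only about twofold activation, and real differences between designs can be squeezed into the noise.

She should establish the expression level before ranking anything. Using circular Pepper as a reference, she should test UbC and miniCMV reporters with and without aptamer, keeping aptamer expression comparable and the readout time fixed. Activation is the mean with aptamer divided by the mean without. She should choose the highest ratio with a nearly dark control and usable signal. UbC is the likely choice, at around tenfold, though that expectation has a narrow basis and needs her own check.

Subtracting autofluorescence would raise her current ratios without removing the accumulated protein. Once the control is dark, she should repeat all five designs with replicates and state any subtraction. If they still match, the shortest is reasonable.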